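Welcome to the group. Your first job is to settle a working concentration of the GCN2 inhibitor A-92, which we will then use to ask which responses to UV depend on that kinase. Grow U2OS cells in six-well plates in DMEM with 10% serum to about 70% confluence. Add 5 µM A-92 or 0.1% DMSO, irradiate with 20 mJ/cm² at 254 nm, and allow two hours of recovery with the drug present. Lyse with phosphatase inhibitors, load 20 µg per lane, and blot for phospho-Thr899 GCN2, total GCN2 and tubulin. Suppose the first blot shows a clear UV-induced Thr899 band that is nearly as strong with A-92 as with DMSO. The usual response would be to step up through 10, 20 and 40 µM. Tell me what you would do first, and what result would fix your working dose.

A clear UV-induced band tells me that irradiation and detection worked. Too little free drug is possible, given serum and competition from cellular ATP, but climbing to 40 µM would risk inhibiting other kinases, which is especially damaging when I want to assign UV responses to GCN2. Before paying that price, I need to know that this band measures what I want to block.

Thr899 is a good marker of GCN2 activation in cells without an inhibitor, where autophosphorylation and substrate phosphorylation rise together. With an ATP-competitive compound present, they need not stay coupled. Autophosphorylation happens within a dimer and may need little residual activity, whereas keeping a large pool of eIF2α phosphorylated takes repeated turnover against phosphatases. Inhibitor binding to one subunit can also favor the active conformation of its partner. So 5 µM could already be suppressing output while leaving Thr899 strong, and this blot cannot distinguish that from failure. Results differ between labs on whether A-92 separates the two readouts in this way.

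Could timing explain it instead? UV acts at once, and there is no stated preincubation. Two hours with drug should allow early phosphorylation to turn over, so I doubt this is the whole explanation, although pretreatment costs nothing.

I therefore need a downstream readout. ATF4 serves well in amino acid starvation, but UV impairs transcription and can leave it poorly induced. Ser51 of eIF2α is the direct substrate. Other kinases share that site, so I should judge the UV-induced increment and not expect the basal signal to vanish.

I would first blot the existing lysates for phospho-Ser51 and total eIF2α. If the increment is gone, I would titrate downward, using 0, 0.3, 0.6, 1.25, 2.5 and 5 µM, each with and without UV, at constant DMSO and with 30 minutes of pretreatment. If it persists, I would confirm that GCN2 depletion removes it before trying more drug.

My working dose would be the lowest that reproducibly holds phospho-eIF2α after UV near the unirradiated level without raising it on its own, whatever Thr899 does. I am confident in that criterion, but only moderately confident that the dose will be 5 µM or less.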